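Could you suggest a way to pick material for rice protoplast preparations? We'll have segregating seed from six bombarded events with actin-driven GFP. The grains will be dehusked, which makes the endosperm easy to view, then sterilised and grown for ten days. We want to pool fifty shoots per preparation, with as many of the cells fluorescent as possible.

It will be tempting to sort on the part you can see, although you'll harvest a different part. An insert can be active in one tissue and quiet in its neighbour, possibly through silencing or unequal dosage. If bright rice endosperms sometimes accompany dark shoots, your pools will be diluted with unlabelled cells.

I can't give you a rate for rice. In bombarded wheat, however, roughly one bright endosperm in ten fails to give an expressing seedling, and in certain events all fail. A constitutive promoter doesn't prevent mismatches, and a 3:1 endosperm ratio doesn't rule them out.

So measure the agreement separately for your six events. Score about forty grains of each, germinate bright and dark alike in numbered wells, and score the shoots. The share of bright grains giving bright shoots tells you which events to keep, and fifty divided by that share is the minimum number of bright grains to sow. On harvest day, pass the seedlings under the lamp and cut only those that fluoresce.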